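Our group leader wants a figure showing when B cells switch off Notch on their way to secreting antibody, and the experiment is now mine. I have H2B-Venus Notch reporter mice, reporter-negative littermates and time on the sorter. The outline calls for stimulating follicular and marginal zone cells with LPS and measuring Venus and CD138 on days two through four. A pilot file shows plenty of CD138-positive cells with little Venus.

I cannot date shutdown from fading Venus. Division dilutes it, and even among equally divided cells, those further toward plasma cell fate are more often dim. Some may descend from cells that were never bright in the dish. I need to separate these possibilities.

1. I will inspect each subset before stimulation. About half of marginal zone cells should be dimmer than typical follicular cells while retaining high Hes1. That half tends to have more Ki-67, Irf4 and Blimp1, so the likeliest plasmablast founders may already underreport their signaling. For any bimodal histogram, I will gate at the valley and give the dim percentage and bright median separately.
2. I will load a far-red division dye before adding LPS and plot Venus against it at every harvest. Most cells should fade with division, while a few stay bright.
3. Inside each division peak, I will compare Venus-low fractions in CD138-negative, intermediate and high cells. I expect an increase across those bins, which division number cannot explain. This will be the central panel.
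4. I will sort bright and dim fractions for Hes1 and Dtx1 measurements, adding Notch2. Falling receptor and target transcripts would support real shutdown, as occurs in plasma cells. High targets in dim cells would leave the question open, since other pathways also drive them.
5. I will culture bright and dim founders separately, recording each group's starting fluorescence, F0, and subtracting littermate background throughout. After n divisions, dilution predicts F0/2^n, so three divisions should leave one eighth. Less suggests additional loss, and more suggests fresh synthesis. I will exclude generations whose predicted signal does not exceed background.

The last step is a proposed control whose outcome I cannot assume. The supporting evidence is correlative and limited to one reporter line, and neither chromatin reorganization nor faster degradation is an established cause. I will measure the effect in our cultures and claim shutdown only where the transcripts support it.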